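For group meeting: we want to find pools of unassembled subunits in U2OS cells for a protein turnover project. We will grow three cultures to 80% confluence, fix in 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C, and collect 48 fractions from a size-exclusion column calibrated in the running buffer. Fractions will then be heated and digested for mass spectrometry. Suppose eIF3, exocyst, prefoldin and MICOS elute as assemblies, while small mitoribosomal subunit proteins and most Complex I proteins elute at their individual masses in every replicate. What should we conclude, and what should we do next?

If free pools exist, we can recognise them only if assembled copies of the same proteins elute somewhere else. In 4% SDS, that requires formaldehyde to have tied each subunit to its neighbours. A protein that sat in a complete complex but escaped crosslinking will run at its own mass, just like one that never assembled, and it will do so in every replicate.

Could fixation have failed generally, or reversed during extraction? Four surviving assemblies argue against both, and we only heat strongly after fractionation. Calibration error is also unconvincing, since we calibrated in running buffer and could hardly mistake a megadalton particle for a small subunit. MICOS even suggests that formaldehyde reached mitochondria. But MICOS largely faces the intermembrane space, so it cannot vouch for crosslinking in the matrix, let alone within these particular complexes. Much of Complex I is buried in membrane with few accessible lysines, while mitoribosomal proteins are held partly through RNA contacts that may be captured poorly.

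The pattern itself makes us suspicious. Surplus subunits should usually give a free peak alongside an assembled one. Taken literally, our result would mean these cells have almost no small mitoribosomal subunits and little Complex I. A severe mitochondrial defect could do that, but in ordinary U2OS cultures it seems much less likely than complexes falling apart in SDS, although we cannot yet say why crosslinking would miss them.

We should therefore record these proteins as not captured in assemblies, with their assembly state unresolved, and keep them out of the turnover analysis for now. Next we will lyse unfixed cells in digitonin and blot for a few of the affected subunits, using blue native PAGE for Complex I and a magnesium-containing sucrose gradient for the mitoribosome. If they run as assemblies, our monomer peaks came from the method, and only signal that remains light is a candidate free pool.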